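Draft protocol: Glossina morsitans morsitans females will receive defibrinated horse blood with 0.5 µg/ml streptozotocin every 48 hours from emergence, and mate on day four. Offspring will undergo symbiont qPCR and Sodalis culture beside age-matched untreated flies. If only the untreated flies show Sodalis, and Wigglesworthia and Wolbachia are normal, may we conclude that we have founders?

Comments: A failed assay could mimic clearance, but your untreated positives exclude that.

Inferring breeding prospects from surviving symbionts is often unsafe, because a drug may hurt the host independently. Streptozotocin probably does so at 2.5–20 µg/ml, where ovaries atrophy and larvae stop after one cycle despite intact Wigglesworthia. Such harm needs a sufficient dose, however. Yours, in this fly and this blood, preserves fecundity while giving cleared offspring. You may treat them as founders and proceed normally.

1. Keep dosing the mothers as written while they reproduce, recording larvae against controls.
2. Collect pupae by cycle and screen each cohort.
3. Intercross cleared offspring without antibiotic.
4. Confirm clearance in the next generation, and then every two weeks.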